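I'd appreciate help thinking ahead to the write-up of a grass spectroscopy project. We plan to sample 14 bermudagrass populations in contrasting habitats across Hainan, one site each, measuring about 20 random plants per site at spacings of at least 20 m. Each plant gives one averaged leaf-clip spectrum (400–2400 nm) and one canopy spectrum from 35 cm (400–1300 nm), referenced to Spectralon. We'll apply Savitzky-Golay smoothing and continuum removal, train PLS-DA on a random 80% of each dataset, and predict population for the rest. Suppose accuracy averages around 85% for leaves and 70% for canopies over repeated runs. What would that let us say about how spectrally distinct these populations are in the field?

I picture a bermudagrass leaf as the clip closes. It is still attached, and its pigments, internal structure and water content reflect life at that site. A few seconds under the lamp will barely change these, although minutes could warm it and move its chloroplasts. With prompt readings, I am measuring its field state.

Could its neighbours give away its identity to the classifier? That would require many test plants to have near-duplicates in training. At 20 m or more, each plant has its own rooting patch, and repeatedly sampling the same connected runners is unlikely to be common enough to lift accuracy from about 7% by chance to 85%. Soil and climate shared across a site are part of what makes that population distinct in the field.

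I also wonder about the day of the visit. The plant responds to recent rain and midday heat, while the canopy reading includes sun angle and exposed soil. These could contribute, especially for canopies, but the clip supplies its own light, and frequent Spectralon referencing limits drift. Comparable weather and hours should keep this secondary.

I would therefore report that these 14 populations, at their sites and sampling dates, are clearly spectrally distinguishable, with some overlap, and show which pairs are confused. Leaves classify better, although their wider wavelength range may explain part of that advantage. With one site each, the result does not separate inherited differences from habitat effects or establish that the signatures persist across seasons.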